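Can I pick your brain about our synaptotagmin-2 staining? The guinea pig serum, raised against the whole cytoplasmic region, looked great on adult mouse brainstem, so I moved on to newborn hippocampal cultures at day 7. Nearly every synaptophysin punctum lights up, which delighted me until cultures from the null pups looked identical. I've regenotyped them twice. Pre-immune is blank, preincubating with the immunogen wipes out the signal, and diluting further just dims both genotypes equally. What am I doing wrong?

Your serum is most likely also recognizing synaptotagmin-1. The two proteins have very similar C2 domains, both included in your immunogen. Adult brainstem is rich in Syt2, whereas day 7 hippocampal cultures have very little and carry Syt1 at nearly every synapse. With the target that scarce, even weak cross-reactivity can supply the whole signal, and since both are vesicle proteins, overlap with synaptophysin can't tell them apart. Your controls fit this: blank pre-immune serum shows that the antibodies arose from immunization, and the immunogen absorbs cross-reactive antibodies along with specific ones. The null is the real specificity test, and I'd believe it.

The quickest check is to preincubate the diluted serum overnight at 4 °C with the Syt1 cytoplasmic region, at the concentration that worked for your immunogen block. Stain both genotypes alongside adult brainstem, including mock-absorbed serum. If the widespread puncta disappear while brainstem staining survives, you have both the explanation and a potentially usable reagent. If everything disappears, there's little Syt2-specific antibody to rescue. If the puncta persist, another synaptotagmin may be responsible, which you can test by staining HEK cells transfected with individual isoforms. Residual protein from the null allele is much less likely, since even wild-type cultures shouldn't have Syt2 everywhere.

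You could deplete a larger batch on immobilized Syt1, but I'd switch to an antibody against a divergent region, such as the Syt2 N terminus, or to the monoclonal znp-1, which is widely used for mouse Syt2. Validate whichever you use on wild-type and null brainstem at about two weeks, since the nulls die at around three.

Expect a specific antibody to leave your day 7 cultures almost blank. To check what they express, blot them beside brainstem with isoform-specific Syt1 and Syt2 antibodies. Hippocampal Syt2 is mainly in parvalbumin interneuron terminals, which mature late, so try days 14 to 21 with a VGAT costain and look for a subset of inhibitory boutons whose signal vanishes in matched null cultures. If you need plentiful Syt2 synapses, brainstem or spinal cord cultures are a better bet. Recheck any conclusions from your original brainstem staining too, as some of that signal could be Syt1.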